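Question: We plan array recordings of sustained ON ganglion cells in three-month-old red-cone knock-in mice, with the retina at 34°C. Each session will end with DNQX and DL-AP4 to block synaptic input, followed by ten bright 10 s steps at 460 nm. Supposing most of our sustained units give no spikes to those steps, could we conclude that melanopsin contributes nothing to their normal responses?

Best answer: You are asking whether something contributes, but testing whether it suffices. An assay tied to one particular consequence overlooks activity expressed in other ways. In worms, the regulator DAF-16 can be necessary for a mutant's longevity while its two standard reporter genes stay flat, and nobody knows why.

Your required consequence is spiking without synaptic drive. Small melanopsin currents probably cannot manage that, although they can boost firing already under way. Your protocol may catch only about one putative melanopsin cell in three, probably chiefly M1s, so you could dismiss a real contribution. Not every lab finds this, which makes it worth testing in your own units.

While the synapses still work, present interleaved 10 s steps of two cone-matched spectra, one strong and one weak for melanopsin, ten times each. Both must be bright enough to saturate rods. Look for greater late firing to the strong one (p < 0.0025) with no comparable difference at onset. Treat a pass here or under blockade as putative melanopsin input, because few cells may pass both. For units failing both, write "no detected melanopsin input".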